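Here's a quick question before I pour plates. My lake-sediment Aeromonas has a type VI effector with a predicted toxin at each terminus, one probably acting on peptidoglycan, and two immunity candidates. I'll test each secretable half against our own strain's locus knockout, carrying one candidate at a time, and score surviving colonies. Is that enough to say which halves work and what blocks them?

It is if both halves kill and each is blocked by just one candidate. However, a functional Aeromonas domain can spare its own strain even without immunity, so survival doesn't demonstrate inactivity.

For any apparently harmless half, confirm secretion and express it in E. coli, targeting wall enzymes to the periplasm. If it is toxic, redo the pairing in E. coli with stronger induction and an attacker whose other antibacterial effectors are deleted, since they would mask it. If it isn't, check expression and report that half as unresolved.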